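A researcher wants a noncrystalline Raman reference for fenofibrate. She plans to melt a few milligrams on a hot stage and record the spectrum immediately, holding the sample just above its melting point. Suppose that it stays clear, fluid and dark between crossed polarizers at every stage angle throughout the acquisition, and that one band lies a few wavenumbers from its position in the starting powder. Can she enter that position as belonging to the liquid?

A hasty entry reading "noncrystalline because the band moved" would get the reasoning wrong, although the state would be right here. To see why, start from what produces the band.

A Raman band's position reflects the frequency of a vibration, which depends on the molecule's conformation and surroundings. Melting changes those surroundings, so the band can move. Packing the molecule into another lattice also changes them, and nothing requires the two shifts to differ. In (S)-ibuprofen, the melt and a dried crystalline precipitate both have a band at 1614 cm⁻¹, against 1609 cm⁻¹ for the usual crystal.

It follows that a known state gives you a band position, but a position does not give you a unique state. When drug separates from supersaturated solution, its state is the unknown. You then need the entire spectrum to match the melt, together with a separate test for order on early and late samples, before calling it amorphous.

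Here the inference runs from state to band. The fenofibrate is above its melting point, it flows, it is clear, and it shows no birefringence on rotation. Those observations cover the whole acquisition, and none depends on the spectrum. Even if some crystal form shared the shifted band, this sample would still be a liquid.

The ordinary procedure therefore applies. First, calibrate the wavenumber axis and record the starting powder. Second, melt the powder completely and let the temperature settle. Third, focus within the liquid and collect the full range with the same optical settings. Fourth, fit the band in each spectrum and calculate the shift as the melt position minus the crystal position. Finally, save both spectra with their temperatures and a note of the sample's appearance.

She should enter the shifted band as that of liquid fenofibrate and use the spectrum as her noncrystalline reference.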